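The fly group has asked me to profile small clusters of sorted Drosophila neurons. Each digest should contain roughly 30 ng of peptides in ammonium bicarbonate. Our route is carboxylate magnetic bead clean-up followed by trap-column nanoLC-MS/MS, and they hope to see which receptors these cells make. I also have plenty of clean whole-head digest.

Every identification comes from a peptide that survived tubes, tips and beads, and at 30 ng, whatever sticks along the way matters. Mixed-length polyethylene glycol can more than repay that loss. SDS looks attractive for receptors, but its tolerable level drops from 5% at 250 ng to around 0.1% at 10 ng, where 1% wipes out most identifications.

My key step is therefore adding 0.75 µL of 2% PEG (sizes 200, 400, 600, 3000, 4000 and 8000 in equal shares) to 14.25 µL digest. I will then bind for 5 minutes with 300 µg beads in 6 µL plus 399 µL acetonitrile, magnetize, and wash twice in acetonitrile. Two 54 µL elutions with 2% acetonitrile follow, which I will spin clear, concentrate and acidify, finishing with 0.001% PEG 20,000.

The evidence comes only from plant digests, so flies need a pilot. Using 30 ng portions of head digest in triplicate, I will judge 0, 0.01 and 0.1% PEG against untouched material, especially for late-eluting peptides, and keep the lowest dose that works fully.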